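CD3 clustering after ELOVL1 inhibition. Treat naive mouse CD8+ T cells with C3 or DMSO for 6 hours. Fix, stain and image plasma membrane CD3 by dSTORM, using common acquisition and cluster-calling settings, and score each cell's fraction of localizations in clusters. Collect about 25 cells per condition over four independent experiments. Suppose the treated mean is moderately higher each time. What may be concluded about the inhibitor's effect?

My first thought is that the clustered fraction can depend on localization density. With fixed calling settings, more localizations per unit area push more points over the neighbour threshold, even if the receptors are arranged in the same way. To explain this result, though, C3 would have to raise surface CD3 density or labelling appreciably in all four experiments. Resting naive T cells keep fairly stable surface CD3 and size, and I have no particular reason to expect six hours of elongase inhibition to change either much. I can confirm that from localizations per square micrometre in the existing data.

I also wonder about blinking, since one fluorophore detected repeatedly looks like a small cluster. That can inflate the absolute fraction considerably. But with the same staining and acquisition, it should contribute similarly to both groups, and a compound washed away before imaging is unlikely to alter the dye's behaviour. It limits how literally I take the percentages without explaining a repeated difference between them.

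I would conclude that six hours of C3 moderately increases CD3 nanoscale clustering on naive CD8+ T cells relative to DMSO, as measured by this assay. I would report the four paired differences with localization densities alongside. The result fits a change in membrane organization after ELOVL1 inhibition, although it does not by itself establish the lipid mechanism or show that the cells signal more strongly.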